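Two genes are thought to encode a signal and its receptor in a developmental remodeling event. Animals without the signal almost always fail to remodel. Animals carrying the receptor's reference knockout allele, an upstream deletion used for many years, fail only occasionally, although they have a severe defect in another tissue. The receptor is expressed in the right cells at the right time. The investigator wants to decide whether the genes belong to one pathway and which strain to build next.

**Question 1. Does the mild phenotype justify rejecting the receptor or making a double mutant?**

It justifies neither yet, because both choices assume that the allele eliminates the protein. Begin by examining what the lesion removes. An upstream deletion can reduce transcription while preserving the coding sequence, and a little receptor may do most of the normal job. Long use is no proof of null status, nor is a severe defect in a tissue that may need more protein. A double mutant would also be hard to interpret, since genes in either the same or a parallel pathway can enhance a partial allele.

**Question 2. How should the investigator secure a true null?**

Blot for the receptor at the remodeling stage, preferably in the affected tissue. Run wild type and any confirmed null alongside it to separate real signal from cross-reacting bands. Establish which products the antibody sees, remembering that a C-terminal antibody cannot reveal N-terminal fragments. Total mRNA is an unreliable substitute and can even rise in mutants.

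If protein persists or its absence is uncertain, the next strain should carry a coding deletion or a disruption of an essential exon shared by all isoforms. This is the most important investment. Check its protein too, because a CRISPR frameshift may remove one isoform and leave another.

**Question 3. Which comparison decides whether to look for another receptor?**

Score the verified null, the reference allele, the signal null and wild type in one experiment. Measure how many animals fail and how badly. Repeat with an independent marker, and exclude background effects through rescue, a second null or a deficiency.

If the two nulls match, the original gap needs no redundant receptor. This supports one pathway, while leaving direct binding and possible co-receptors unresolved. If the receptor null is still milder, test other candidates and combine their mutations with that null.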